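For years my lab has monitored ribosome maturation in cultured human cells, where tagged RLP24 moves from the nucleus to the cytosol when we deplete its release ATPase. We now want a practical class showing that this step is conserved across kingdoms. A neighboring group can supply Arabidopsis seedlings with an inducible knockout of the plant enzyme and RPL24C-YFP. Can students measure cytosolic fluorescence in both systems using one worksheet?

They can share a calculation, but the plants need another reporter. Your human fusion works because it is mainly nuclear to begin with. Arabidopsis RPL24C-YFP is roughly as intense in the cytosol as in the nucleolus, and loses cytosolic signal after the knockout even though particles retain the protein. Students would wrongly conclude that the step is not conserved.

Keep your human line and request YFP-NOG1-1 in the plant knockout. This factor is normally nucleolar, and its recycling is believed, from yeast, to await RPL24C removal.

Before term, make sure uninduced roots have little cytosolic signal and that leptomycin B at 10 µg/mL confines the fusion to nuclei. Induce three days ahead of class. Have students image treated and control meristems under identical conditions, calculate cytosolic mean minus background, and look for a gain beyond the control spread. Existing evidence supports only the direction of change.

Since NOG1-1 reports indirectly, prepare a biochemical confirmation too. Compare cytosolic 60S fractions from control and six-day-induced callus by mass spectrometry, scaled to total signal, checking for increased RPL24C, NOG1-1 and BUD20.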